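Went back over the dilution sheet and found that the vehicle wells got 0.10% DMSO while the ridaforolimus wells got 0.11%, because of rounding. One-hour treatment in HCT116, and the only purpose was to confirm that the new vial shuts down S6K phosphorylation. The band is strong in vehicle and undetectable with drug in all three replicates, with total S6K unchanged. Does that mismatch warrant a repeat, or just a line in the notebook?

Just a line in the notebook. An extra 0.01 percentage point of DMSO for an hour won't abolish S6K phosphorylation, and both concentrations are routine for HCT116. Complete loss of the band in three replicates, with total S6K unchanged, shows that the new vial works.

You could write: "Final DMSO was 0.10% in vehicle and 0.11% in ridaforolimus wells owing to rounding. Phospho-S6K undetectable with drug in 3/3 replicates, total S6K unchanged. Difference judged negligible and vial accepted."

Add the lot number and drug concentration, and correct the dilution sheet so the rounding doesn't carry forward. Making the drug up as a 1000× stock and adding the same volume of DMSO to the controls will keep both at 0.10% next time.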